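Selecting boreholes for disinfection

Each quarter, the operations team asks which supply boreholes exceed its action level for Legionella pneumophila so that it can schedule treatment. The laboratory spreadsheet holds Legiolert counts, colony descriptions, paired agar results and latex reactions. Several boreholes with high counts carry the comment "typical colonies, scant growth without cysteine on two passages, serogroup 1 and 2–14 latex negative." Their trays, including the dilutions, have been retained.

The natural first move is to set those counts to zero and rank the remaining boreholes. That could leave contaminated supplies untreated, because some L. pneumophila both grow sparsely without cysteine and fail to agglutinate.

1. Retain the counts as "presumptive L. pneumophila, identification pending." The pattern neither excludes nor proves the species.
2. Run mip qPCR on positive well fluid, since further isolation only delays treatment decisions.
3. For counts above the action level, seek agreement from duplicate MALDI-MS, with at least one score above 2.00. Either method can confirm the species, and "no identification" is inconclusive.
4. If a well does not confirm, test other positive wells and dilution trays, because competing organisms may interfere. Remove a count only when these also fail, ideally with a cross-reacting organism identified.
5. Compare confirmed counts with the action level, and list unresolved boreholes separately so that nobody reads them as clear.

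Do not apply a blanket correction factor. The frequency of these isolates may differ between regions, and only identifying your own will establish it locally.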